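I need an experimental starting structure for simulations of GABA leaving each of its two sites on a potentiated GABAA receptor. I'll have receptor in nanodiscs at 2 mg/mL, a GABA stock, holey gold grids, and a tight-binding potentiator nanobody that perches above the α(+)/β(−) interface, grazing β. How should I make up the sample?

You are combining two partners that favour the same conformation, and one of them must get inside a cavity which that conformation closes. Such mixtures reach the same equilibrium by any route, but perhaps not before you freeze them: the outside partner can shut the door early.

Grazing β is probably enough to tilt it and close its loop C. If that precedes GABA entry, one of your simulated departures could begin from a pose that the map never supported.

Although evidence is sparse, a potentiator added first seems able to leave the contacted subunit's distant pocket closed and empty despite saturating agonist. So preincubate the receptor with 200 µM GABA, then add nanobody in buffer containing the same concentration, and log both intervals. Refine without symmetry. Before simulating, require ligand density in the contacted pocket at a contour that shows it strongly in the other, since a backbone matching the GABA-bound reference cannot establish occupancy.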